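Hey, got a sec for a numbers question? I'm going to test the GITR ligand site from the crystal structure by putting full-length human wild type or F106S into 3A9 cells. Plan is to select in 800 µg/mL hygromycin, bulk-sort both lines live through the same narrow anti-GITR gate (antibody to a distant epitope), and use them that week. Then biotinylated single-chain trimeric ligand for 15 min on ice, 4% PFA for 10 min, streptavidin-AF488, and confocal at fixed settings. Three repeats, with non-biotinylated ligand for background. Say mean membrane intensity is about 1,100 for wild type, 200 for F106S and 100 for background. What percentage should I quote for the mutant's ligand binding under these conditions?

The calculation starts by removing the background shared by both readings. Wild type gives 1,100 − 100 = 1,000 units and F106S gives 200 − 100 = 100 units, a ratio of 10%. Dividing the raw intensities would give 18%, which wrongly counts background as binding.

Lower surface expression could mimic a binding defect, but it would take roughly tenfold less receptor to explain this result. Both lines pass through the same narrow gate, using live staining of a distant epitope, which directly matches their surface receptor. Some drift within a week is possible, but even a 20 to 30% shortfall in the mutant would only raise the corrected figure to roughly 13 or 14%. Residual sorting antibody should dilute through division and turnover, and it binds away from the ligand site.

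Timing and saturation also affect what the ratio means. Fifteen minutes on ice may not reach equilibrium, and a weakly bound ligand could dissociate during a few minutes of washing before fixation secures it. Conversely, ligand that nearly saturates wild type could make the mutant look relatively better than it would at a lower concentration. These effects prevent conversion of the ratio into a tenfold change in affinity, but they do not invalidate a comparison of ligand retained under identical conditions. Cold incubation limits internalization, and adding streptavidin after fixation limits its ability to strengthen binding by clustering receptors.

The figure to quote is about 10% of wild-type binding, or a 90% reduction, after background subtraction. Suitable wording is: "In cells sorted for matched surface GITR, F106S retained approximately 10% of the wild-type ligand-binding signal under these staining conditions." Calculate that ratio within each of the three repeats, and report its mean and spread alongside the ligand concentration.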